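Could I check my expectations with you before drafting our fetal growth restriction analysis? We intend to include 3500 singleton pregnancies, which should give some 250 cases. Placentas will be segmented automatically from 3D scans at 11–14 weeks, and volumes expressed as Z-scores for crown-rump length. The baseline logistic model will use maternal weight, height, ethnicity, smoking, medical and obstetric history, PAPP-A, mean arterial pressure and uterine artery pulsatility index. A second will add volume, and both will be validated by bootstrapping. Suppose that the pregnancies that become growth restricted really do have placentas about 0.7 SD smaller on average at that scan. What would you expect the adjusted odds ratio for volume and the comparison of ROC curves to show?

For a roughly normal predictor with similar spread in both groups, a 0.7 SD deficit implies a crude odds ratio near exp(−0.7), or 0.5 per SD increase, and a standalone area under the ROC curve of about 0.69.

Logistic regression works best with predictors that carry separable information, and volume overlaps with PAPP-A, uterine pulsatility and maternal size. Serious instability, however, would require their multiple correlation with volume to approach 0.9. These are noisy measures of different things, and even 0.5 would widen the standard error by only about 15%. With 250 cases, the coefficient should be stable.

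The usual DeLong comparison was developed for fixed scores, whereas these are nested models fitted to the same data. It tends to be conservative here, so a likelihood ratio test is the better test of added information, with bootstrapping to estimate the gain.

The adjusted odds ratio should therefore be roughly 0.55 to 0.7 per SD increase, with a confidence interval excluding 1. The ROC curve should improve modestly, by roughly 0.02 to 0.03 in area from an assumed baseline near 0.75, and by less if the baseline is stronger. A clear independent association with a small gain in discrimination is the expected result.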